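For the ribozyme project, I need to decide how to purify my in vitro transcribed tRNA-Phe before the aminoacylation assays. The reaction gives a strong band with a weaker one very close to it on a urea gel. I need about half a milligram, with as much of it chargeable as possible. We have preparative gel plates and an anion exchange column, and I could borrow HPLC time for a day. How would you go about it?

I'd use the preparative gel. The weaker band is probably an unchargeable n+1 product, which ordinary anion exchange won't resolve.

- Transcribe about 2 mL, aiming for at least 1 mg to cover losses.
- Split it across two or three 40 cm, 1.5 mm thick, 10% urea gels, since overloading merges the bands.
- UV shadow briefly, cut narrowly, elute overnight in cold 0.3 M sodium acetate, and ethanol precipitate.
- Refold at 80 °C for two minutes, add 10 mM magnesium chloride at about 60 °C, and cool slowly.

Test plateau charging of both bands with PheRS first, because the stronger one can be n+1. If they won't separate, retranscribe from a template with two 2′-O-methyl residues at the template strand's 5′ end. Borrow the HPLC only if there's an established RNA method.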